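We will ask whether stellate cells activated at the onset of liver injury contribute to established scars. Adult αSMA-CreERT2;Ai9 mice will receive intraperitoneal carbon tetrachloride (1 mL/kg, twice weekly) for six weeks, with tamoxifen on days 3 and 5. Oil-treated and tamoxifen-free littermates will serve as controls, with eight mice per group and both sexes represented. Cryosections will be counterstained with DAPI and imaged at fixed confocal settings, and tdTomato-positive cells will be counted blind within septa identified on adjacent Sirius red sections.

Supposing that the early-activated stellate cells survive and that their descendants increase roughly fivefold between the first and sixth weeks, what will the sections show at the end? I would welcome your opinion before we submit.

The outcome depends on whether labelling overlaps activation, whether the label lasts, and whether other red cells could rival the stellate descendants. Stellate cells induce αSMA within roughly two to three days of injury, so tamoxifen on days 3 and 5 is well timed. Recombined Ai9 is inherited and continuously expressed, so a fivefold expansion, only about 2.3 net doublings in five weeks, will not dilute it.

Tamoxifen could linger and label cells activated later. With active compounds having half-lives of roughly half a day to a day, and some slow release from oil, labelling may extend into the second week. That broadens the meaning of "early" somewhat, but covers only the first few of twelve injections. Tamoxifen-independent recombination would have to approach induced labelling to mislead, which is unlikely and will be measured in the tamoxifen-free mice.

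Vascular smooth muscle will also be labelled and could conceivably contribute to scars. However, it lies mainly around portal vessels and larger veins, whereas carbon tetrachloride injures centrilobular tissue rich in stellate cells. These make up roughly 5 to 8 percent of liver cells. If only a tenth were labelled, a fivefold expansion would give roughly 3 red cells per 100 original liver cells. Smooth muscle, probably well under 1 per 100, would need both substantial expansion and wholesale migration to compete. Excluding vessel walls from the counts deals with most of this contribution.

The sections should therefore show numerous bright, elongated tdTomato-positive cells along the Sirius red-positive septa, supporting a contribution from early-activated cells. Unlabelled cells that escaped recombination or activated later will lie among them. Oil controls should show mainly vessel-wall labelling, and tamoxifen-free controls few red cells. The design answers the question posed, although measuring the fivefold increase itself would require a cohort collected shortly after labelling.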